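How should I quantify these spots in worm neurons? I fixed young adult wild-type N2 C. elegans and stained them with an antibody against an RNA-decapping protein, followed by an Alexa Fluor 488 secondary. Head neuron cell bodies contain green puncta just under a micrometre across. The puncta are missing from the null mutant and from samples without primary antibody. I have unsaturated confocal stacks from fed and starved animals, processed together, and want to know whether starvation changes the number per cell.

Most people would start by subtracting background, setting one threshold and counting spots in each cell body, and that is the right approach here.

Green puncta of this size need extra validation when they come from a fluorescent protein fusion. In particular, mNeonGreen can form largely immobile foci by itself in worm neuronal cell bodies, even from a single copy. That situation calls for a tag-only control and a swap to monomeric EYFP. Your animals are N2 and express no fluorescent protein, so there is no tag to aggregate. Your null mutant and no-primary samples already provide the relevant specificity controls.

Code the filenames so that you score blind. Outline the same neurons in each animal, choose a threshold using the negative controls, and apply it with fixed size limits to every stack. Count in three dimensions so that a punctum spanning several slices is scored once. Average the counts within each worm, then compare fed and starved groups with animals as the replicates. Repeat the staining on independent batches to check reproducibility.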